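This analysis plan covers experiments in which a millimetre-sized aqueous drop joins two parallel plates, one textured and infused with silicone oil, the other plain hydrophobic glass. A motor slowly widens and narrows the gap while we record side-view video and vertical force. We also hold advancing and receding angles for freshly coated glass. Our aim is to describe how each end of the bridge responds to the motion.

The primary analysis will plot contact angle and contact radius against height, separately for each plate. We will assume neither that the glass keeps its dry angles nor that it becomes slippery. Oil travelling along the bridge may only partly wet the glass, forming a ridge that pins the contact line.

In that case, the infused end should do nearly all the sliding at almost constant angle. The glass end should barely move, instead sweeping roughly twice its dry angle range in a sloping loop without advancing or receding plateaus.

Because the ridge may be invisible, we will confirm transfer with dyed oil. We will also cycle a sessile drop's volume on the glass before and after oil arrives, treating a wider range as a sign of pinning.

We will compare sensor readings with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using one plate's contact radius, measured angle and signed principal curvature radii. The tension γ will come from an oil-cloaked pendant drop. These controls matter because the ridge explanation rests on indirect evidence from one material system.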